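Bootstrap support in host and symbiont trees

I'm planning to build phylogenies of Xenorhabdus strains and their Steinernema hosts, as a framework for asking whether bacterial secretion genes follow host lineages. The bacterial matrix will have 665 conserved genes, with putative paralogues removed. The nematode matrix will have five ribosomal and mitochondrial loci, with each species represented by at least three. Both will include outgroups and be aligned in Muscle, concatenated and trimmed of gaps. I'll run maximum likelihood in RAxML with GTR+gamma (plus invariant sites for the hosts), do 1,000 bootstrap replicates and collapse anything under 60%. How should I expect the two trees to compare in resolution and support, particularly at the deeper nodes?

Expect the Xenorhabdus tree to be much better resolved. Its 665 genes should supply roughly 600,000 aligned bases, against a few thousand for the nematodes. Most bacterial nodes, including many deep ones, should reach or approach 100% support, although a few very short branches may stay weak.

The Steinernema tree should recover close relatives and the main species groups reasonably well, but give poorer support for the relationships among those groups. Mitochondrial sites saturate at depth, conserved ribosomal regions change little, and gap trimming removes much of the variable ribosomal sequence. Missing loci will weaken some placements further.

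Could the contrast come from choosing maximum likelihood? For that to happen, the method would have to favour one dataset enough to rival a roughly hundredfold difference in sequence length. Both trees use the same method with nearly the same model, and well-supported branches usually survive a switch to Bayesian inference or parsimony. The branches most likely to move are the weak ones, many of which your 60% threshold will collapse anyway. The choice of method is therefore very unlikely to alter the comparison.

You should end up with a nearly fully resolved bacterial tree and a host tree with supported shallow clades but several polytomies along its backbone. Treat those polytomies as unknown branching order, and base your comparison of secretion genes and host lineages on the well-supported clades.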